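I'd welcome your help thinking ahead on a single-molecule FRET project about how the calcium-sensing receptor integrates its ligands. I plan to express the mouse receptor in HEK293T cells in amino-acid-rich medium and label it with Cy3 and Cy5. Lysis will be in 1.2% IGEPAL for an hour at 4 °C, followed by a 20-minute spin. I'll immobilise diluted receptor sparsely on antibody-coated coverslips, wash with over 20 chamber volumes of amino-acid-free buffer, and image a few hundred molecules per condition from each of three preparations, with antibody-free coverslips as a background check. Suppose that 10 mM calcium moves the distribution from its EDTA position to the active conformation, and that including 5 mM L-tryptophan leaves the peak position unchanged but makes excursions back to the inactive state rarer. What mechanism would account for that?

Let's start with what washing assumes. It gives a ligand-free receptor only if ligands dissociate quickly, as weak, soluble ones do. This receptor's clamshell can trap an amino acid, so our calcium-only condition might contain leftovers from the medium.

For that to explain activation, most receptors would have to retain ligand through 80 minutes of lysis and spinning, dilution and extensive washing. Amino acids act here at roughly millimolar concentrations and should escape as the cleft opens, while sparse immobilisation leaves almost nothing to rebind. The effect of added tryptophan also suggests that sites are available. A tightly bound minority could persist, but is unlikely to move the whole distribution.

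Now we draw two energy wells. Peak position tells us a state's geometry, while dwell time tells us how hard it is to leave. Calcium makes the active well favourable. Tryptophan binds in the cleft and holds the lobes closed, deepening that same well.

We would therefore infer positive allosteric modulation by conformational selection. Calcium at 10 mM is enough to populate the active conformation, and tryptophan slows the exit without creating a new state resolvable by these dyes. We should see longer active dwells, with shorter inactive dwells only if tryptophan also speeds activation.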